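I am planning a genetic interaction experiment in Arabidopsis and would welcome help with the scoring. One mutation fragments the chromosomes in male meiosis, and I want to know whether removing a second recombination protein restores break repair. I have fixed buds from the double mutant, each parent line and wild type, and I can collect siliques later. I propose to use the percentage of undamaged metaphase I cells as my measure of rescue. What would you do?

Use metaphase I as a first look. If the double mutant is as badly damaged there as the original mutant, rescue has failed and you can stop.

If it looks better, go on to anaphase II, where sister chromatids have come apart. The reason is male meiosis in Arabidopsis mnd1 dmc1, where a sizeable minority of cells appear intact in the first division although almost all have fragments in the second. Your combination may or may not behave that way, so calculate fragmented cells divided by cells scored at metaphase I to anaphase I, and again at anaphase II, in the same plants. A clear increase shows that the earlier count exaggerates rescue.

Score all four genotypes, recording chromatid links as well as fragments and ignoring unequal numbers of whole chromosomes. Use seed set as support, comparing it with both single mutants, because univalents lower fertility even when nothing breaks.

Call repair restored only when you have evidence that breaks formed and the separated chromatids show neither fragments nor links.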